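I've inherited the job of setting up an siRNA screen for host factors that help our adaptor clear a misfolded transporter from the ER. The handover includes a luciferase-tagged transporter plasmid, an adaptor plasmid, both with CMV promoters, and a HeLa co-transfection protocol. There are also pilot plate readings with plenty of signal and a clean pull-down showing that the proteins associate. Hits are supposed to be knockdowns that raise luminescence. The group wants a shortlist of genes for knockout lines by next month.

Before ordering any siRNA, I need a version of the transporter under a weaker promoter, probably SFFV U3. A rescue screen only works if much of the reporter is being destroyed to begin with. With CMV, production may outrun the very host factors I'm hunting. Most transporter would survive anyway, and knocking down a real cofactor would barely move the signal. More adaptor wouldn't supply that missing capacity, and the pull-down only tells me they bind.

I'll make a dilution series of the new plasmid, keeping adaptor and total DNA steady. For each point I'll take luminescence with adaptor over luminescence without, then divide by the matching ratio for an unrelated protein with the same tag and backbone. I want the lowest dependable signal in the range where further dilution stops improving the loss. Adaptor dose comes afterwards, followed by a chase to verify turnover.

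The overload explanation is unproven and comes from a different substrate, so I'll run the old construct alongside. If it degrades equally well, I can screen with it.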